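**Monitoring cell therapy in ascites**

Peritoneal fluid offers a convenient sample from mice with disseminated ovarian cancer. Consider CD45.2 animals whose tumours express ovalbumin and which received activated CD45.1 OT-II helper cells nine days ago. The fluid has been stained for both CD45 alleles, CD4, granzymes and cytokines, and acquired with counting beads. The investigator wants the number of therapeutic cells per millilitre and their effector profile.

Count every live CD45.1-positive singlet, using ascites from untransferred mice to set the boundary. Only then divide the population by CD4, taking proportions from unstimulated samples. Report function overall and by subset.

The order matters because tumour-specific donors can include many CD4-negative cells within a week. These tend to kill better but co-produce IFN-γ and TNF-α less often, so requiring CD4 understates numbers and cytotoxicity while inflating polyfunctionality. Evidence is limited to one mouse melanoma system, so let the measured CD4-negative fraction show how much it matters in ascites.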